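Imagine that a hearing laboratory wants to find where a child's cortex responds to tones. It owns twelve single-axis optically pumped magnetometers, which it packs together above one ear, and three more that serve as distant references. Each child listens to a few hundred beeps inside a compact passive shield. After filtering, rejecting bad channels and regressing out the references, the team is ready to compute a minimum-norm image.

Would you accept a further step that throws away half their signal? You should, if it throws away a larger share of their noise. Regression can leave strong interference that is nearly uniform across the cluster, enough to drag the image's maximum away from its generator.

First-order homogeneous field correction removes that uniform part. Write the n sensors' unit orientations as the rows of N, and form M = I − N pinv(N). Multiply both the recordings and the lead field by M, and invert at rank n − 3. Brain fields look partly uniform over a small patch, so your waveforms will shrink.

Now for the part that matters most. Analyse the same trials with and without the correction. Each time, take the absolute difference between peak and baseline means and divide by the baseline standard deviation. If this signal-to-noise ratio rises across children, and the maximum is plausible for auditory cortex, keep the correction.

Do run that check, because the supporting evidence is narrow. A beamformer might gain nothing, and with little residual interference you could lose.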